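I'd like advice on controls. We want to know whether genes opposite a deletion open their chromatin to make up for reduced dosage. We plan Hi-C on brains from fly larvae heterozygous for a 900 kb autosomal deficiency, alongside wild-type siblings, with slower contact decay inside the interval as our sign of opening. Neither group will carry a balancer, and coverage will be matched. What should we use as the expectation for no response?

Balancer inversions would normally be my first concern, but your larvae won't have any.

Consider instead that your intervention removes a physical neighbour along with a dose of genes. Whatever used to rest against that neighbour may settle into a new shape passively, and this can resemble an active response.

The intact interval loses the homolog it would have paired with. For whole chromosomes, simulation predicts shallower decay from unpairing alone, probably because the remaining fibre bends more easily. That is the very signal you intend to call opening. Your interval will have paired flanks, and that geometry is untested, so I suspect a false positive but can't give you its size.

Build the expectation by letting the interval refold in a model. Phased wild-type cis reads won't serve, because they come from a copy that was still paired. Use 10 kb beads with wild-type chromatin states, and tether homologs at roughly all active, 75% of Polycomb and half of other beads. In a second version, remove the 900 kb from one homolog, retain the flanking tethers, and rerun the dynamics. Collect a few hundred trajectories each, count contacts within 160 nm, and fit the same linear range as in your data, starting with 50–375 kb.

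That difference is your estimate for no response. If the measured shift is similar and extends to inactive chromatin, seek accessibility or expression evidence before claiming that the genes have opened.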